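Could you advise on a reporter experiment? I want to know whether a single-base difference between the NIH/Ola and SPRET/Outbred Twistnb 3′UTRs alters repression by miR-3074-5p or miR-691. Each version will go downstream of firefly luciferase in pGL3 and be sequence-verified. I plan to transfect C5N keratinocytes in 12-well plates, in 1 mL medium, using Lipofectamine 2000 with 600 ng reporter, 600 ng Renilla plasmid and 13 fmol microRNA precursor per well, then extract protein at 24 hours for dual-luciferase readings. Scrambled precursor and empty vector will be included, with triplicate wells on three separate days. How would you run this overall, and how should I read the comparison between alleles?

I'll start with what each well receives. Thirteen femtomoles in 1 mL is 13 pM, whereas precursors are usually used at roughly 5–50 nM. That is about a thousandfold low, so I wonder whether 13 pmol was intended. For scale, 600 ng of reporter is roughly 160 fmol, so plasmids would outnumber precursors by more than ten to one.

Could it work anyway? With roughly 200,000 cells, I get about 40,000 molecules offered per cell. If around one percent reach the cytoplasm and load into Argonaute, that leaves a few hundred. A potent, perfectly matched siRNA can work at that level, but a seed-matched site on a strongly expressed reporter often gives only 20–50% repression at a full dose. I'd expect both alleles to look much like scrambled, even if they truly differ, and neither scrambled nor empty vector would reveal why.

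The harvest time worries me much less. Reporter and precursor arrive together, and loading takes only hours, so 24 hours should be adequate.

I would therefore check the stock calculation and use about 13 pmol per well, giving 13 nM, ideally after a pilot at 3, 10 and 30 nM with matched scrambled doses. I'd test each microRNA separately, add a perfectly complementary site reporter for each to confirm activity, and keep the rest of the plan. For each day, I'd divide firefly by Renilla, express each construct relative to its own scrambled wells, and check that empty vector stays near 1. The question is then whether fold repression differs between alleles, tested as an allele-by-microRNA interaction on log ratios. Values such as 0.6 and 1.0 would support an effect of the base change, while equal drops would suggest shared targeting. Two flat results count against targeting only at an adequate dose with a working positive control, and at 13 fmol they would be uninformative.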